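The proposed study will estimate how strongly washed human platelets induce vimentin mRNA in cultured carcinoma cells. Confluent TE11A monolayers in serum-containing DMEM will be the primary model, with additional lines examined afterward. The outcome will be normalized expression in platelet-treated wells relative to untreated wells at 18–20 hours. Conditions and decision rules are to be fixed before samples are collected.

The primary analysis will use TE11A wells given 2 mM EGTA immediately before platelets, against EGTA-only controls, because standard medium yields a smaller induction. The dose will not be increased, as concentrations above 3 mM virtually abolish the response.

Because this benefit is not established in other lines, each will be tested with calcium-equimolar EGTA and without, using identical platelets, same-plate replicates and corresponding no-platelet controls. No line will be classified as weakly responsive beforehand. We will retain EGTA wherever it increases induction beyond replicate variation without altering baseline expression.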